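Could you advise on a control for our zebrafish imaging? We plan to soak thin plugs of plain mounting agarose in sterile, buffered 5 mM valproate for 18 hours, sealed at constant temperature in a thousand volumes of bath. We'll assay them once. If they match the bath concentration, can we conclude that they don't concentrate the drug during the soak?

Bath depletion is the usual worry, but your thousandfold excess covers that. More interesting is the lone late reading, which misleads when a system works against an initial change. Clipping a rat's aorta, for instance, nearly stops flow, yet deficits look milder days later, probably through compensation.

Week-old zebrafish can show a similar pattern: valproate may reach about 2.5% of a constant bath at one hour and under 1% overnight, possibly through metabolism. Results differ between labs, so anyone assaying larvae should check early samples.

That decline needs something to change uptake or removal, however, and your plugs contain nothing living. Under fixed conditions, diffusion simply brings them towards equilibrium. Your conclusion would hold, so keep the single 18-hour measurement.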